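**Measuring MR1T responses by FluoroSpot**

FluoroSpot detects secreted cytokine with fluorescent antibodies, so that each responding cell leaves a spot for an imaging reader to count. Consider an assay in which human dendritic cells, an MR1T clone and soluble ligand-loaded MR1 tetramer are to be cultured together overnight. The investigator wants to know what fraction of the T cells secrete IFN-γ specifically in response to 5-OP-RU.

The customary design uses an excess of MR1/5-OP-RU tetramer and treats an equal amount of MR1/6-FP tetramer as a blank. Its weakness is that the blank may stimulate. At high concentrations with dendritic cells, MR1/6-FP tetramer can provoke IFN-γ release even though it provokes none when bound to a plate. Knowledge of this effect is limited to qualitative ELISPOT evidence from one clone, but changing the detection chemistry offers no protection against something that happens in the culture.

No cutoff concentration has been established, so validate the control in the complete assay. Prepare matched dilutions of the two tetramers, beginning at the highest dose you might use and extending below 1 pM, since dendritic cells respond to very little agonist. Add dendritic cells and T cells in their working numbers, and leave some wells free of tetramer. Compare every MR1/6-FP dose with those wells.

A flat control can be used throughout the tested range. For a rising one, reducing both doses is a reasonable first attempt, although not an established cure. Adopt a concentration only when the agonist gives clear spots and its matched control gives no more than background.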